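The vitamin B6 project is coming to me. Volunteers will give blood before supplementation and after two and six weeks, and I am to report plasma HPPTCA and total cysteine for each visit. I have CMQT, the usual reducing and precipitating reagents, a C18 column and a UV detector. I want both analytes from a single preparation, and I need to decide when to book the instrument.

I should hold every sample and calibrator for five hours at room temperature after adding CMQT and acid, and book the HPLC for after that. In human plasma, cysteine is labelled within five minutes, but the HPPTCA peak continues to build for about five hours after precipitation.

My instinct with a fragile analyte is to inject at once. Here that would miss much of the signal. Worse, if I ran the visits in order, the baseline samples would have had the least time to react, and I could mistake the difference for an effect of B6. Running fresh calibrators at the head of the queue would also inflate everything measured later.

My bench sequence, at room temperature until the spin, will be as follows.

1. I mix 50 µL of plasma, 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine, and leave them for 15 minutes.
2. I add 10 µL of 0.1 M CMQT and wait five minutes.
3. I add 10 µL of 3 M perchloric acid and note the time.
4. I leave the whole mixture, precipitate included, for five hours.
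5. I centrifuge for ten minutes at 4 °C.
6. I separate the supernatant on C18 using 0.1 M trichloroacetic acid at pH 1.7 with an acetonitrile gradient, and read at 355 nm.

The aqueous HPPTCA stock for the calibrators stays dark at 4 °C and gets used within four hours.

One injection will serve for both analytes. Their peaks are separate, and cysteine scarcely changes while HPPTCA grows. For the same reason, I mustn't take repeatable cysteine areas as permission to start early.

Finished samples last at least 48 hours, even in an uncooled autosampler. I will prepare in the mornings and book the instrument from mid-afternoon through the night.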